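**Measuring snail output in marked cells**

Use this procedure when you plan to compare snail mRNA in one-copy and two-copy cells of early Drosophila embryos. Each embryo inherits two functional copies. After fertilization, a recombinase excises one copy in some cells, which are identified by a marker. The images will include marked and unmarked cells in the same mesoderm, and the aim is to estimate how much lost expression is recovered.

1. Confirm how the copy is lost. An inherited multigene deficiency gives a higher snail ratio through mothers than fathers and calls for reciprocal crosses. Here, both cell groups share one mother and neither inherited a deficiency.
2. Compare marked and unmarked cells at equivalent positions within each embryo, because expression varies with position and stage.
3. Divide mean one-copy signal by mean two-copy signal to obtain R. Recovery is 2R − 1, since 0.5 represents no compensation.
4. Report this within-embryo estimate without adding a reciprocal cross.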